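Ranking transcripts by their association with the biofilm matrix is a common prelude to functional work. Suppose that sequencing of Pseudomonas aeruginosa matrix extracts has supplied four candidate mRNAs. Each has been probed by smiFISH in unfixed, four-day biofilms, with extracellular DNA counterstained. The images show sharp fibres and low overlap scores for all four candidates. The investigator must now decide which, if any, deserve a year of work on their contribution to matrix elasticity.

No candidate should be rejected on these scores. Matrix RNA is complexed with extracellular DNA, probably as hybrids, and probes reach it poorly. An intact fibre can therefore carry a transcript and remain dark. Repeat the imaging after partial DNase I digestion before drawing up a shortlist.

1. Gently rinse static biofilms aged three to five days. Do not fix or permeabilise them.
2. Incubate replicates for 30 minutes at 37°C with 0, 0.02, 0.05 or 0.1 mg/mL RNase-free DNase I in 100 mM Tris, pH 7.5, containing 25 mM MgCl2 and supplemented with CaCl2.
3. Rinse once in nuclease-free water, then equilibrate in fresh 40% formamide in 1× SSC for 15 minutes at 22°C.
4. Apply 100 µL of hybridisation mix containing primary probes pre-annealed to fluorescent FLAP oligonucleotides. Seal and incubate overnight in darkness at 37°C.
5. Wash gently, stain for 15 minutes with 2 µM TOTO-1, and image with contrast set on fibres rather than dead cells.
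6. Record probe intensity, fibre continuity and the Manders coefficient, which is thresholded probe intensity in DNA-positive pixels divided by total thresholded probe intensity.

Dose selection matters most. Expect severalfold brighter signal around 0.05–0.1 mg/mL, with some fragmentation at the upper end. Adopt the lowest concentration that clearly labels continuous fibres, and titrate each enzyme batch anew. The untreated sample remains the structural reference.

Digest scrambled-probe, FLAP-only and knockout controls identically. Confirm that the abundant cellular RNA ssrA labels only cells, and use sense probes to test for binding to exposed DNA.

Shortlist candidates that exceed these controls under one shared digestion condition. Their order reflects accessible RNA and does not establish total abundance or a mechanical role. Evidence covers only a few transcripts, so run lasB alongside as a positive reference.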